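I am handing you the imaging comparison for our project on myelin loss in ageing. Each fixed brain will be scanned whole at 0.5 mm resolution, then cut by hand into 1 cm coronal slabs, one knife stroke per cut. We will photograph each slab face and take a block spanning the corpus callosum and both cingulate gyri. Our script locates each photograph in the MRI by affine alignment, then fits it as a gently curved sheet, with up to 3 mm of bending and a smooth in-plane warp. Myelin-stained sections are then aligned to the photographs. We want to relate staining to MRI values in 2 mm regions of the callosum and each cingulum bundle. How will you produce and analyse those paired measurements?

Everything depends on each stained region being paired with the right MRI voxels, so I need to decide whether a slab face really behaves as one gently curved sheet. Sawing could leave steps, but each cut is a single stroke. Fixation shrinkage largely precedes the scan, and 0.5 mm voxels give me four across each region. Distortion from sectioning is handled by alignment to the photograph. None of those troubles me much.

A smooth sheet also assumes that neighbouring points are physically attached and move together. That is reasonable within a hemisphere and across the callosum. But I know from the anatomy that the two cingulate gyri face each other across the interhemispheric fissure, joined only through the tissue beneath. Under the knife, one hemisphere can slide forward or tilt relative to the other. Even a perfectly flat cut would then correspond to two offset surfaces in the MRI, with a step at the fissure. The gap can also open when the slab is laid down.

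Would the 3 mm allowance absorb that? It permits gradual bending, whereas this would be a jump between almost touching surfaces. The script would probably split the difference, giving a good overall fit with its errors concentrated beside the midline, just where my cingulum regions lie. An error of a millimetre or two could mix cortex or callosal fibres into those values. Since atrophy widens the fissure, the error might even grow with age and resemble myelin loss. I am confident the model cannot represent such a step, though how large it will be in these brains is uncertain.

I will therefore keep the whole-slab affine alignment as a starting point, then fit each hemisphere separately, with no smoothness imposed across the fissure and continuity retained through the callosum. The stained sections will be aligned with the same division. I will carry each 2 mm region through its own transform, pair mean stain density with mean MRI value, and model their relationship by tract, including age and treating brain as a random effect.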